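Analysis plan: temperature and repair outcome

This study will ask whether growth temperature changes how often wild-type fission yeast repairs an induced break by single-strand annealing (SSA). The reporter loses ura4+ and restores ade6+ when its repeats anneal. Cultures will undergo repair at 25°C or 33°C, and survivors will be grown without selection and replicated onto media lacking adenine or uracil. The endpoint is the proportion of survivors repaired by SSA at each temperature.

Plate scores will be checked against DNA before temperatures are compared. In S. pombe fft3Δ carrying an HO-cut his3+/LEU2 reporter, most or all colonies negative for both markers contain the SSA product, so the replicas undercount SSA. Our strain and reporter differ, and that effect is grounds for verification here.

Ade− Ura− colonies will initially have no pathway assignment. For each temperature, 10–20 will be chosen at random from the nonselective plates and purified by streaking. The ade6 region and break site will be amplified and sequenced beside parental and Ade+ controls. An SSA call will require a restored marker and loss of the DNA between the repeats. An end-joining call will require the corresponding junction. Clones that do not amplify will remain unassigned.

The fraction of tested clones carrying the SSA product, f, will be reported with a binomial interval. Assuming representative sampling, we will add f times the double-negative count to the plate-scored SSA count and adjust for uninduced background.

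Plate scores will be retained wherever the junctions agree with them, and every disagreement will be settled in favor of the sequence.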